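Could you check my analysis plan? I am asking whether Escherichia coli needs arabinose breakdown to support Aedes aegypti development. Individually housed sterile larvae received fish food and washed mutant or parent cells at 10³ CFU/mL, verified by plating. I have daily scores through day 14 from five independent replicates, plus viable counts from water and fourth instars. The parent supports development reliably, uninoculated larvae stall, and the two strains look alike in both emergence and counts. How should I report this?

Go ahead with the ordinary mutant-versus-parent comparison. Similar emergence can mislead when larvae receive around 10⁸ CFU/mL, probably because the added cells carry enough nutrients from their broth to cover a metabolic defect. You started at 10³ CFU/mL, so your bacteria had to build their biomass from the fish food. Their metabolism has already been put to the test, and another dose is unnecessary for this question.

Fit a binomial mixed model, `adult ~ strain + (1 | replicate)`, to the two inoculated groups. Report the difference in adult yield with its confidence interval, and show stalled larvae and deaths separately. Present the uninoculated controls and the viable counts alongside, since these document dependence on bacteria and comparable growth and colonisation.

Compare the interval with the smallest loss you would consider biologically meaningful. If it excludes that loss, write that arabinose breakdown is dispensable for development to adulthood at 10³ CFU/mL on this diet. If it is too wide, add independent replicates under the same conditions.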